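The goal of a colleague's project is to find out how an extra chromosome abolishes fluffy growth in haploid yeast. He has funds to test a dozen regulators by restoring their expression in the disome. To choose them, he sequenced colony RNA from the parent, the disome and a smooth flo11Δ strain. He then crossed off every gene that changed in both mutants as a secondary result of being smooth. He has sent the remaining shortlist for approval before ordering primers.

This filter may have discarded the best candidates. FLO11 deletion has broad effects on transcription, among them repression of TEC1 and MGA1, which act upstream of FLO11. A disome with little FLO11 expression can look much the same, so regulators that help cause its smoothness could be crossed off as consequences. The response to smoothness itself can be tiny. The shortlist should be rebuilt as follows.

1. Make two independent cis3Δ isolates in the euploid parent, and have two of flo11Δ. Should cis3Δ remain fluffy, try another structural gene.
2. Grow and sequence these together with the parent and disome. Normalize without the extra chromosome, take log2 ratios to the parent, and subtract one for genes on the disome's duplicated chromosome.
3. Verify that cis3Δ still makes most of its FLO11 RNA. Around two thirds of the parental amount is reasonable. This is what lets it separate shape from Flo11 loss.
4. Base the filter on whichever equally smooth mutant changes least. A true consequence of shape should occur even there, although some of its changes may be side effects.
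5. Graph each deletion's fold changes against the disome's and examine how far the top responders move. A genome-wide correlation can obscure the difference between controls.
6. Set aside as possible shape effects only genes that move comparably in all smooth strains. If the disome represses FLO11, mark genes shared with flo11Δ alone as consistent with reduced Flo11, and keep their regulators eligible. Also keep disome-specific genes, which suggest other effects of the extra chromosome.

The case for cis3Δ rests on four-day colonies of a single background on rich medium, so he should validate it on his plates. Both deletions can keep ragged edges unlike an aneuploid's, and pooling a colony can mask regional changes. Because signaling by Flo11 is unproven, one of his constructs should restore FLO11 itself, to see whether the shared changes reverse.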